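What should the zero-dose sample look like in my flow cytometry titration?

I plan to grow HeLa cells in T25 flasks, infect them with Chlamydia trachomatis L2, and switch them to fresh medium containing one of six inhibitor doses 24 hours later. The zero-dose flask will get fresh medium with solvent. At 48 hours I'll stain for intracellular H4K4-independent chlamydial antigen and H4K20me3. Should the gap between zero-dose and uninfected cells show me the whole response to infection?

Best answer: Expect a smaller gap than infection can produce. In this system, changing the medium at 24 hours is enough to partly suppress histone hypermethylation a day later. That happens in the flask, whichever instrument reads it. Your doses remain comparable, but they all share the reduction, so even a tidy curve won't expose it.

Add an infected flask and an uninfected flask that stay untouched, plus an infected flask given plain fresh medium. Confirm the response in the untouched pair, looking at the bright end of the histogram, since only some infected cells become hypermethylated. Then subtract the plain-medium value from the untouched infected value to see what feeding costs you.

If the remaining signal is enough for a titration, keep your dosing routine. Otherwise, test whether solvent pipetted into the old medium leaves methylation at the untouched level, and try delivering the inhibitor that way if it does. Read each dose against identically handled solvent controls, and take the whole response to infection from the untouched pair.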